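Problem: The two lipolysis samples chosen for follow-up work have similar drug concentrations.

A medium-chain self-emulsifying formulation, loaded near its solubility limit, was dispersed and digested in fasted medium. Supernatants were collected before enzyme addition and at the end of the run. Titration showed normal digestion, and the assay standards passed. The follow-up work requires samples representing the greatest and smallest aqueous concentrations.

Likely cause: The minimum passed between the samples. Drug can enter dense oil and precipitate early in digestion, then return enough to disguise the fall.

Remedy: Keep the pre-enzyme sample as the high, since suspended droplets count as aqueous. Repeat the run and collect the low about 5 minutes after adding enzyme. Inhibit immediately, centrifuge identically and avoid the oil above the pellet. Evidence for this timing is limited, so if the values remain close, check 5, 10, 15, 30 and 60 minutes. Surfactant-rich formulations may have little dip.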